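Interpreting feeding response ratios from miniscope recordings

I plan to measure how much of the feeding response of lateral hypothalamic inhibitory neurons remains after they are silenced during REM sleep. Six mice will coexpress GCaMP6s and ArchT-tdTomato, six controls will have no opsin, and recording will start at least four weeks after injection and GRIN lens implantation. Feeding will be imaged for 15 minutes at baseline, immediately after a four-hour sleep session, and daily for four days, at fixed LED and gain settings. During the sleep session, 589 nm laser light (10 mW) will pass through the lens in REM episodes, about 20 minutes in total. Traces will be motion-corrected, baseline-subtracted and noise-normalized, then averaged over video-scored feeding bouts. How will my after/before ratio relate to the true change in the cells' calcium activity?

My first thought is that the laser could bleach GCaMP6s, making later responses look weaker. Twenty minutes at 10 mW is a lot of light, but bleaching requires absorption, and GCaMP6s absorbs around 490 nm and almost nothing at 589 nm. I'd worry more about the blue LED, though spaced 15-minute sessions at modest power usually cost little, and the controls share that loss. The laser may bleach some tdTomato, but that contributes little to the green channel and is mostly removed as baseline.

Next I consider what else the light does. The blue LED can weakly drive ArchT, but imaging intensities are generally well below those used for silencing, and the same drive is present before and after. The laser may warm the tissue by roughly a degree, and proton pumping can shift pH, to which GCaMP is sensitive. Both would have to persist into the feeding session to matter, whereas they should fade within seconds to minutes.

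Finally, I wonder whether normalization shifts the scale. A spurious halving would require the noise estimate to double, which is unlikely with fixed illumination and gain, a settled implant and noise estimated from quiet periods.

I therefore expect the after/before ratio to track the true change in feeding-related calcium activity reasonably well. A ratio of 0.5, with controls given the same laser exposure staying near one, means that roughly half the calcium response remains, though not necessarily half the spikes. No correction for laser bleaching should be needed.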